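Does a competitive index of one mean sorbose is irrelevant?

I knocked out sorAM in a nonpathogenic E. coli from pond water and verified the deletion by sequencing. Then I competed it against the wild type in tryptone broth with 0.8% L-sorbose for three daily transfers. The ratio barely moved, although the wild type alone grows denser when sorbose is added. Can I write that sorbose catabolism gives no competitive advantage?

You first need to show that the mutant has stopped eating sorbose. Cells without SorAM can still grow on it, probably because other phosphotransferase systems let it in. Two strains that both eat it could easily tie.

The evidence for this is slim, so test yours. Put washed cells on sorbose as sole carbon for about 72 hours, with wild-type and no-carbon tubes. Also divide the mutant's growth-curve area in sorbose broth by its area in plain broth. Growth on sorbose, or a ratio clearly above one with acidification, points to continued use.

In that case, make an in-frame deletion of sorE, the sorbose-1-phosphate reductase gene, which blocks the pathway after entry. Repeat both tests, check glucose growth and complement it. A ratio below one now means that sorbose inhibits the mutant, so look for a lower concentration that spares it while helping the wild type.

Then redo the competition with and without sorbose, expecting an unchanged strain ratio in plain broth. If the inhibition will not go away, say that your result includes sugar sensitivity as well as lost nutrition.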